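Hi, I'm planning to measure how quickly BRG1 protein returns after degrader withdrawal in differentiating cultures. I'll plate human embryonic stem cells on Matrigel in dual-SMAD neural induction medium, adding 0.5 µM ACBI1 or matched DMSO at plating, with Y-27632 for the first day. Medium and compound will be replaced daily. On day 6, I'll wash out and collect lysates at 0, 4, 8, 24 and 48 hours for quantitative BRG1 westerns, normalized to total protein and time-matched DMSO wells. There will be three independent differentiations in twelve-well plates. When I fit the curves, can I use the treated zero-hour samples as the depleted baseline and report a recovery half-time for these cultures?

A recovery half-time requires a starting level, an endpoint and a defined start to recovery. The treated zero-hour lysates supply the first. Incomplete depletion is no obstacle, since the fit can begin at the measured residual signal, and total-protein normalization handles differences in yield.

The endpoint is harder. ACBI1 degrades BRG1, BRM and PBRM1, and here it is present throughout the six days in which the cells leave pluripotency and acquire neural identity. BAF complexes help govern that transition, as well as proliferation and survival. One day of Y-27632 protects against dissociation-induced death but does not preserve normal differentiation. But would a difference in cell state undermine the number requested? The half-time is meant to describe these cultures, differentiated under ACBI1 and then released. It makes no claim about which fate they chose or when BRG1 was needed, so dosing from plating is adequate. Nor must the endpoint equal the DMSO level. The late samples show where the treated signal settles, and the time-matched wells show how that compares with untreated differentiation.

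The start is defined by the washout. Any time spent clearing residual compound belongs to recovery after withdrawal, and would need separating out only if the result were presented as a synthesis rate. Samples at 4 and 8 hours cover a fast return, and those at 24 and 48 hours a slower one, which is a sensible spread for estimating a midpoint.

The experiment can proceed as designed. The treated zero-hour samples serve as the depleted baseline, and the time to half of the recovered signal can be reported as an apparent half-time for these cultures, with its variation across the three differentiations.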